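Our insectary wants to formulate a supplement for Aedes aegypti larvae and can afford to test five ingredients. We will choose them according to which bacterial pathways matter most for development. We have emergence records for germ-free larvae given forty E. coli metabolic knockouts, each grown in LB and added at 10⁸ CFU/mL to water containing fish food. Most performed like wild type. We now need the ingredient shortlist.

The shortlist must wait for a new screen. A dose of 10⁸ CFU/mL can completely hide an important pathway, probably because larvae eat the LB-grown inoculum. Ranking these records could discard our best ingredient.

1. We will pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic controls, and adopt the lowest reliable dose, with 10³ as the default. The pilot matters because evidence on dose is limited.
2. We will rescreen all forty knockouts at that dose, including those that looked normal, using washed cells, plated dose checks and equal rations.
3. We will count CFU in water over time and in washed larvae, including fourth instars. Impaired development with low counts will prompt retesting at intermediate doses. Strains unable to multiply cannot be ranked this way.
4. We will model adulthood as binomial, with experiment as a random effect, and rank the defects that occur despite normal counts.
5. We will complement the leading hits and test them for rescue at 10⁸.

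Confirmed pathways will suggest the five ingredients, each of which will need its own feeding test.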